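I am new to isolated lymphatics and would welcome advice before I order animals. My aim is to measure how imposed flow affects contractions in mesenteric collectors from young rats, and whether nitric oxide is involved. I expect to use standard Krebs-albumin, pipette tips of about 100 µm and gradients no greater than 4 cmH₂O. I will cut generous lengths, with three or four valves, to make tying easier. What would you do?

Those three or four valves are what catch my eye. Such segments rarely show flow inhibition on a rig like yours, so you could miss a real response and have nothing to block.

Cut to two valves and leave the solution unsupplemented. Most of these vessels slow, by very roughly half at your largest gradient. Hold inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each, and allow recovery. Then give the same vessel 100 µM bath L-NAME for 20–30 minutes, repeat, and attribute the lost slowing to nitric oxide.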